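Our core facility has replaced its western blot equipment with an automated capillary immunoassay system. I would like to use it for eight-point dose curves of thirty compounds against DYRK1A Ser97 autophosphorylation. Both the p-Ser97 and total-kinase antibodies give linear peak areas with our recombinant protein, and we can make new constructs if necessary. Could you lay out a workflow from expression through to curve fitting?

Most people would first strip mature DYRK1A with lambda phosphatase and add ATP. The peak falls but does not return, because Ser97 is phosphorylated once, during folding. Cold-expressed wild type also fails to gain it, even if ATP shifts its migration. You need both cold expression, to postpone the reaction, and a mutation imitating the activation-loop phosphotyrosine that seems to precede it.

1. Build Y319E with N-terminal GST and C-terminal Twin-Strep tags. Y319D works too, but acidic changes at Tyr321 cause aggregation.
2. Express it in E. coli from a cold-shock vector at 6 °C, using 1 mM IPTG for 24 hours. These first two steps decide whether you have an assay.
3. Purify cold on Strep-Tactin and then glutathione resin. Keep it on the beads and omit phosphatase.
4. Use 0.5 pmol per 100 µl of 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP.
5. Pilot mutant and wild type with and without ATP. Only the mutant should gain p-Ser97, although both should phosphorylate a peptide similarly.
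6. At 37 °C, allow 30 minutes with compound in 1% DMSO, 30 more with BSA at 0.1 mg/ml, and two hours with 100 µM ATP. Using 1 mM ATP can weaken inhibition.
7. Elute in SDS-urea buffer, check what dilution your capillaries tolerate, and measure p-Ser97, phosphotyrosine and total kinase.
8. Convert peak areas to (compound − no ATP)/(vehicle − no ATP), and fit a four-parameter logistic curve.
9. Compare hits across Ser97, tyrosine and peptide readouts. Conventional inhibitors block all three, whereas intermediate-selective ones can spare the last two.

The mutant is probably an incomplete model of the folding intermediate, so confirm hits on wild type, adding compound before cell-free translation or before induction in cells.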